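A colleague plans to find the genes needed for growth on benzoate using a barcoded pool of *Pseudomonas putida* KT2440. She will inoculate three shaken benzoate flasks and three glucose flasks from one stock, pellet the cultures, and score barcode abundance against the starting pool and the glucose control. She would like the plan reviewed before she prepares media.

The growth format would deserve a pilot in the filamentous fungus *Trichoderma atroviride*, where scores against the starting pool correlate poorly between replicates of liquid mycelium and much better for conidia from agar. This library, however, is in a bacterium that divides into separate cells, which mix freely in shaken broth. Liquid culture is appropriate for such a pool, and an agar comparison is unnecessary. Her design already includes replication and a matched control, so she should run the six flasks as planned.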